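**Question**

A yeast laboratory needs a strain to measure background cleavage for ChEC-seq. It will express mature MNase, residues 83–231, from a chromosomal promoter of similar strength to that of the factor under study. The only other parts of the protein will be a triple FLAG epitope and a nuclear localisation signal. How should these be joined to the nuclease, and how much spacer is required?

**Model answer**

Choosing a junction for MNase raises the question of reach. When an enzyme is fastened to a protein parked on DNA, the connection has to bridge whatever distance that protein imposes. Too short a bridge probably explains why Rap1's C-terminal fusion cleaves with a 33-residue linker but not detectably with eight residues.

That problem requires an anchor on the DNA, and this construct has none. Neither the epitope nor the localisation signal fixes it at a site, so the nuclease meets accessible DNA by diffusion.

Make an ordinary in-frame fusion, with the few junction residues that cloning provides. No additional spacer is needed for reach. Digest alongside the experimental strain, normalise both to genome size over mapped fragments, and subtract the control.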